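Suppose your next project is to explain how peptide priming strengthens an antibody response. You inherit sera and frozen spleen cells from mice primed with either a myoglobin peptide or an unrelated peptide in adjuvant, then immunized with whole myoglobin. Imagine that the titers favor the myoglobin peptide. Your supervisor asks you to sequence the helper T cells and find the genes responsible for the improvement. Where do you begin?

You begin by establishing whose titers changed. The unrelated peptide may have lowered them, by perhaps threefold, even if it lacks homology and provoked nothing measurable after priming. You would then be seeking genes for an improvement that never happened.

We have little evidence about how often controls do this, so test yours. Repeat the full immunization with both peptides and an adjuvant-only priming group, and put Tukey intervals on the differences in log titer. Pursue enhancement only if the myoglobin peptide beats both. If only the unrelated group falls, you have suppression to explain.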